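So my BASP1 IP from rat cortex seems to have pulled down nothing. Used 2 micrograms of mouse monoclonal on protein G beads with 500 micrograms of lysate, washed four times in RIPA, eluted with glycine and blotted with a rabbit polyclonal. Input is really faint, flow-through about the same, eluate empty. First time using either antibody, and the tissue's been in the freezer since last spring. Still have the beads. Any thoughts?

With input that faint, you can't judge the IP yet, so fix extraction and detection first. My first suspect is the lysate: BASP1 is abundant in cortex, but it's myristoylated and raft associated, and can be lost in the clearing spin. It's also small and very acidic, so it can blot poorly, and it runs anomalously, often at 40 to 60 kDa despite being about 23.

Boil your saved beads in sample buffer and run them beside input, any pellet, and cortex homogenized directly in hot SDS. Use 0.2 micron PVDF, keep the membrane uncut, and choose a cross-adsorbed secondary, since mouse heavy chain runs in the same region.

A strong SDS or pellet lane means poor extraction, so lyse with 60 mM octyl glucoside added. Signal on the beads, absent from an antibody-only control, means the glycine failed and you should elute in SDS. If everything is faint, try more primary and fix the membrane in 0.4% paraformaldehyde for 30 minutes before blocking, then try another antibody. If your polyclonal was raised against an unmodified N-terminal peptide, the myristate may mask its epitope even after SDS, so compare it with one against an internal or C-terminal region. The tissue should be fine if it stayed at minus 80.

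Once input is strong, repeat with overnight binding, three washes in 0.1% Triton buffer and an IgG control. If BASP1 stays in the flow-through, swap roles and pull down with the polyclonal.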